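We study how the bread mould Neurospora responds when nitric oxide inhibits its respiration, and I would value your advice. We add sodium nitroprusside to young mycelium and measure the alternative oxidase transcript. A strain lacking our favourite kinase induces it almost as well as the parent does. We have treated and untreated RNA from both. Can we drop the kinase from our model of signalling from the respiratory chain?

Dropping it now could remove a real relay from your model. Nitroprusside can release cyanide as well as nitric oxide, and either might reach the promoter without acting through respiration. That extra induction would survive the kinase deletion and hide its effect. The precedent is from *Candida albicans*, where cyanide release is only a possible explanation for nitroprusside's behaviour, so test your own mould.

Start by comparing nitroprusside with an unrelated nitric oxide donor, antimycin A and myxothiazol. Use a medium that demands respiration and sample several times. For each reagent, divide the mutant's rise over its untreated level by the parent's rise, on one linear scale. If the ratio is low with the selective inhibitors, the kinase is implicated regardless of nitroprusside.

Then add nitroprusside to a strain lacking Complex IV, the presumed target, and compare it with that strain untreated, since its baseline may be high. Further induction indicates another route. If the reagents agree and removing the target abolishes the response, your reading is reasonable. Until then, restrict it to nitroprusside.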